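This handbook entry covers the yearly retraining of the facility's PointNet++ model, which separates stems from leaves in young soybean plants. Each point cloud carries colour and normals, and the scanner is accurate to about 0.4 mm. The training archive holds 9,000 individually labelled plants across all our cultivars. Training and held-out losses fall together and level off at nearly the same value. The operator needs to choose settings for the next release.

1. Read the archive size and loss curves first. With only a few dozen plants carrying colour and normals, a network can overfit badly, and coordinate jitter strong enough to destroy organ shapes may help where scanner-sized jitter does little. Our archive holds thousands of plants and the losses agree, so there is no such overfitting to correct.
2. Scale each plant to unit height and compute its normals before adding noise, so that they describe the measured surface.
3. Keep the usual light jitter, which represents variation between scans. Set σ to 0.4 mm divided by plant height in millimetres, giving 0.002 for a 200 mm plant.
4. Draw independent Gaussian noise for each coordinate whenever a training cloud is loaded. Leave colours, normals and labels alone, because only position error is being imitated.
5. Evaluate on unaltered plants kept out of training. Report stem F1 separately, because a class average can hide poor stems.
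6. Release the model if it matches or exceeds the previous version and the two losses still agree.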